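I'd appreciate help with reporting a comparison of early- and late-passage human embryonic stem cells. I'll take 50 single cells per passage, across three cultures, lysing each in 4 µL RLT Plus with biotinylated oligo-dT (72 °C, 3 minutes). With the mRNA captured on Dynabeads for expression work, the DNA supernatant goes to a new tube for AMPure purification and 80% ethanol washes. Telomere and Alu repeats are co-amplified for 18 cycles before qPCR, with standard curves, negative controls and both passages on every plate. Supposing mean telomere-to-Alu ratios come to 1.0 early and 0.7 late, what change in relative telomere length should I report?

Let's follow one cell's DNA through the tubes and ask what each step does to it. RLT Plus strips off proteins, but its guanidinium also lowers DNA's melting temperature, so at 72 °C we may separate some strands. Many Alu elements have A-rich tails, which could then bind oligo-dT and leave with the Dynabeads. Plastic and streptavidin beads can also adsorb a little DNA, AMPure loses very short fragments and may release very long ones incompletely, and the ethanol washes remove salt while leaving DNA bound.

So we could lose DNA, and we needn't lose both repeats equally. Loss of both together cancels in each cell's ratio, while chance loss of chromosome ends adds scatter that largely averages out over 50 cells. A consistent preference for one repeat multiplies both passage means by the same factor, which cancels when we divide them. To create our result, telomere recovery relative to Alu would have to be 30% worse specifically in late-passage cells. The Alu tails and chemistry are the same in both, and telomeres of either length sit on long genomic fragments, so that is unlikely.

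We should also size up the preamplification. Eighteen cycles gives at most about 260,000-fold amplification, so roughly a million Alu targets could yield a few hundred billion copies. A typical reaction holds a few trillion molecules of each primer, and real amplification is less than perfect, so we probably have headroom. Alu input is also similar between passages, making any slight flattening largely shared. Standards carried through preamplification would confirm linearity.

We can therefore report an approximately 30% decrease in mean relative telomere length at late passage, measured as the telomere-to-Alu ratio, since 0.7 divided by 1.0 is 0.70. We should give the confidence interval with culture as the replicate unit, and keep the result in relative units, because these ratios alone do not give kilobases.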